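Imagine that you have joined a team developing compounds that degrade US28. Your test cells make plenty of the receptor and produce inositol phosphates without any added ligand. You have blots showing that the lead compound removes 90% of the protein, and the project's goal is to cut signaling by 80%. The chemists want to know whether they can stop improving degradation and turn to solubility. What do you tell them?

Tell them to expect about half the signal to survive. US28 behaves as though most of it were spare, probably because a little nearly saturates the pathway. Reaching your goal could take around 99% removal or more, and even a blank blot cannot guarantee success.

Those figures are rough, so titrate the compound and measure protein and signaling together. Subtract the signal of receptor-negative cells, express both measurements as fractions of untreated values, and plot signal against protein. Find where signaling reaches 20%. That point sets the chemists' degradation target.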